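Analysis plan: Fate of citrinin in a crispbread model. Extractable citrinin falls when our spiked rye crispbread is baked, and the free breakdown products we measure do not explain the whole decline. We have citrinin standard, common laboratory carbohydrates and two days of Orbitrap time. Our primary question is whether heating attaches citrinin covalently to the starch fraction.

We will heat citrinin dried onto starch at 140 °C for 60 minutes, then digest with heat-stable α-amylase at 95 °C for 30 minutes before LC-MS. We will not substitute methyl glucoside, which can deplete citrinin without leaving identifiable conjugates and so cannot rule binding out. Targets will be calculated as citrinin + sugar − H₂O − CO₂, giving [M+H]⁺ 369.1544, 531.2072 and, less certainly, 693.2600, because the intact ester gives very little signal. Matches within 5 ppm will be checked against both single-ingredient controls and reported as provisional.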